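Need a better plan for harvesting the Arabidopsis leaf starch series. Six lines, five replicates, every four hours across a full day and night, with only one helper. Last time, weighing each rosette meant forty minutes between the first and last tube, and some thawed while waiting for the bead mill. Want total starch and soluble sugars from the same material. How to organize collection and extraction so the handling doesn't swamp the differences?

Stop weighing at harvest. Freeze immediately and weigh frozen powder later, which should bring each collection down to about ten minutes.

1. Prelabel 210 tubes suitable for cryogenic milling (seven time points) and add the beads. Arrange five blocks, each containing all six lines in random order.
2. Harvest block by block, one person cutting and the other capping and freezing in liquid nitrogen. Avoid shading plants, use dim green light at night, and finish dusk and dawn samples just before the lights switch. Store at −80 °C.
3. Mill small batches in nitrogen-chilled adapters, twice for 30 seconds, rechilling between runs. Keep the queue buried in dry ice.
4. Weigh about 20 mg into cold tubes with a chilled spatula, recording the exact mass.
5. Extract three times with 250 µL of 80% ethanol at 80 °C for 20 minutes. Pool the supernatants for enzymatic glucose, fructose and sucrose assays.
6. Heat the pellet in 400 µL of 0.1 M NaOH at 95 °C for 30 minutes, adjust to pH 5, digest overnight with amyloglucosidase and alpha-amylase, and assay glucose.

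Keep the blocks together throughout and include a pooled reference powder in every batch to reveal drift. If the rosettes are too small to subsample, extract them whole and normalize to protein in the NaOH extract.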